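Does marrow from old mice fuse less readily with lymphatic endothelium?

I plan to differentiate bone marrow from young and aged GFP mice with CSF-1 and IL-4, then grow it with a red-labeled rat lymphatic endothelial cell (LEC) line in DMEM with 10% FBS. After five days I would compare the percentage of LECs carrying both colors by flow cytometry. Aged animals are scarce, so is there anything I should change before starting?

Use serum only for overnight attachment, then rinse and culture for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. With at least one rat LEC line, differentiated marrow makes roughly 10% of LECs double-positive this way, whereas continuous serum leaves little signal for comparing ages.

Try both media once, counting live LECs and double-positive cells per well. Because engulfed debris could mimic fusion, look for both colors throughout one cytoplasm with multiple intact nuclei. If BSA yields more double-positive cells and most look like that, use it for both ages.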